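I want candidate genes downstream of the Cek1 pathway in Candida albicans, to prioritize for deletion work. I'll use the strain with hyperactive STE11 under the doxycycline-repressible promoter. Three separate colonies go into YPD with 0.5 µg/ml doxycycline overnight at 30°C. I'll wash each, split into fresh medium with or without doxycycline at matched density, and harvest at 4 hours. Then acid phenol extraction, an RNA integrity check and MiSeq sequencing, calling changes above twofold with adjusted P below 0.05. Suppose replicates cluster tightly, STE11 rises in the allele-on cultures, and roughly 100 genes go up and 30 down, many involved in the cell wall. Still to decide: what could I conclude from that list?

I start with the doxycycline, since its removal is the other difference between the cultures. It can bind iron and disturb mitochondria, but such effects in Candida generally need tens of µg/ml. At 0.5 µg/ml, about 1 µM in rich medium, it is unlikely to explain 130 twofold changes. Some could stay behind after washing, but the rise in STE11 shows that repression lifted.

That transcript becomes active kinase, which signals through Hst7 to Cek1. Some signal could reach Cek2, and four hours allows wall remodelling to provoke secondary responses. These probably contribute to the list, which limits claims of direct regulation but leaves the genes useful as candidates. The resulting RNA then passes through identical extractions. MiSeq depth may leave rare transcripts behind, shortening the list without inventing a cell wall signature.

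I would conclude that these genes respond, directly or indirectly, to hyperactive Ste11, and are sound candidates downstream of the Cek1 pathway, with the wall genes fitting its known role. I would go ahead and prioritize strongly induced wall genes and regulators for deletion. Repeating the induction in a cek1 deletion background would establish Cek1 dependence for any gene where you later want to claim it.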